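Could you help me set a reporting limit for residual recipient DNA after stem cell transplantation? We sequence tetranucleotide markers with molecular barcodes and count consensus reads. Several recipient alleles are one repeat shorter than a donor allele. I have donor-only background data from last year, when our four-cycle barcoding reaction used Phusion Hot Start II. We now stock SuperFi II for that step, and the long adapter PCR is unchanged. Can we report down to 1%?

Remeasure your background first, because donor stutter lands on those recipient alleles. Although both enzymes proofread and carry DNA-binding domains, provisionally expect SuperFi II to double it. Those four cycles can influence even raw stutter more than the adapter PCR, and consensus keeps the proportional difference, so last year's baseline could create false recipient signal.

The factor is uncertain, so run replicate donor-only samples with current lots. For each marker, divide consensus reads one repeat short by all assigned consensus reads. Claim 1% only if known mixtures at that level clearly exceed this background and its scatter.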